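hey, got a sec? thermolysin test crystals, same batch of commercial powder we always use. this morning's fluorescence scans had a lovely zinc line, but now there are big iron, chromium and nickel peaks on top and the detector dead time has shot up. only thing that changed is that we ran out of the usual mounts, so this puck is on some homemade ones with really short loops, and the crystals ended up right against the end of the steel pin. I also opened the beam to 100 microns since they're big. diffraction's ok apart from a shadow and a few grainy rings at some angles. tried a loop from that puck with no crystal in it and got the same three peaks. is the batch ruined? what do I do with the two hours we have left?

Your batch is fine. The beam is hitting the stainless steel pin, which explains the three metals, dead time, shadow and rings, and your empty loop confirms it.

- Drop the beam to 20 to 30 microns and centre on the end of the crystal farthest from the pin.
- Take test shots every 45 degrees and collect over the clear range. With thermolysin's hexagonal symmetry, 60 to 90 degrees usually does it.
- Repeat the scan with the crystal facing the detector, attenuating until dead time is below about 10%.

If steel still shows after fifteen minutes, borrow proper loops from the beamline staff and mount spare crystals if you have them. Otherwise, collect anyway and exclude the shadowed frames. The zinc line is well clear of those peaks, so it remains usable.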